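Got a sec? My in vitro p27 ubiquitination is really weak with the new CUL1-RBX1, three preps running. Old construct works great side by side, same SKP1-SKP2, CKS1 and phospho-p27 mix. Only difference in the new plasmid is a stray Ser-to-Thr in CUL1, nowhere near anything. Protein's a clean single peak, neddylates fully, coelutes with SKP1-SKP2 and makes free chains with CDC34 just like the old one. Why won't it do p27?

My bet is that the Ser-to-Thr really is responsible, and that it impairs either capturing p27 or getting the first ubiquitin onto it. Your checks show assembly, neddylation and CDC34 activation, but free chains don't require the ligase to bind a substrate or bring ubiquitin to it. Thr adds a branched side chain that can disturb a helix or hinge far from any known interface.

I'd consider these:

- Priming is defective. UBE2D and ARIH1 rely on arrangements of neddylated CUL1 that differ from the one CDC34 uses for extension. Adding or switching the priming enzyme may restore activity.
- p27 is recruited poorly. A cullin substitution can weaken the adaptor's hold on substrate while leaving assembly intact, though that needs testing for CUL1.
- The substrate is held in the wrong place. A subtly altered scaffold could bind SKP1-SKP2 yet misalign p27, which would probably hurt every enzyme you try and need reversion to fix.
- The plasmid has another change. Unless you've already sequenced all of it, do so, including RBX1 and the tags, and reclone if anything turns up.

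Check binding first by pulling down SKP2 from your mix with old, new or no CUL1-RBX1, leaving out E1 and E2. Keep phospho-p27 equal and subsaturating, and compare p27 recovered per SKP2. Less with new than old points to recruitment.

Then run a side-by-side time course with methylated or lysine-free ubiquitin, so you see priming without chains. Try 100 nM neddylated ligase and 200 nM of your phospho-p27 complex, sampling at 0, 1, 3, 10 and 30 minutes. Compare 1 µM CDC34, 1 µM UBE2D3, and 0.3 µM ARIH1 with 1 µM UBE2L3. Quantify loss of unmodified p27, which is more reliable than judging a smear.

If only one route fails, the defect is specific to that enzyme. If all fail despite normal binding, suspect positioning, and try phospho-cyclin E with FBXW7 to see whether it extends beyond SKP2. If priming is normal, make monoubiquitinated p27 using wild-type ubiquitin and chase with CDC34 to test extension on the substrate.

Meanwhile, revert the Thr in the new plasmid and use the old construct for real experiments. Rescue by that one change settles the cause, which a fourth prep won't. Keep the mutant protein, since it could be a useful separation-of-function reagent.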